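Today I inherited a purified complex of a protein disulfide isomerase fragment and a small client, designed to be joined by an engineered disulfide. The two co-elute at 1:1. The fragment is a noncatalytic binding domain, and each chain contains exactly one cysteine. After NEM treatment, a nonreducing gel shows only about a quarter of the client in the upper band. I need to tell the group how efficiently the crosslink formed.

Full association with little linkage in an isomerase sample makes me ask whether the bond broke during preparation. That can happen with a two-cysteine active site, where the resolving cysteine apparently hides from NEM and attacks the neighboring disulfide during unfolding. But it requires a spare thiol near the bond. This fragment has no active site, and with one cysteine per chain, the crosslink uses both. Nothing is left inside the complex to attack it, so the ordinary reading holds.

To get the final number, I will block with 20 mM NEM for 10 minutes at room temperature and split the sample into SDS buffer with and without excess reductant. After 5 minutes at 95°C, I will load equal amounts and calculate 1 − (nonreduced client monomer ÷ reduced client monomer), checking that the upper band has the heterodimer's size.

If it comes out near a quarter again, I will report that as the crosslinking yield. The remainder is presumably held noncovalently, which is reasonable for a binding domain.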